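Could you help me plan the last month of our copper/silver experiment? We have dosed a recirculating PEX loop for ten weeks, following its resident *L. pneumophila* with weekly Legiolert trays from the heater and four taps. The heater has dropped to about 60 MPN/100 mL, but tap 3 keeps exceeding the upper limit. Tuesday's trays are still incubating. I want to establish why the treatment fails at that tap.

Normally you would convert brown or turbid wells straight to MPN, but other bacteria colonizing tap 3 could produce that signal every week, even while the heater's positives are real.

Keep Tuesday's trays and all later ones. Under BSL-2 containment, run species-specific PCR on about ten randomly selected positive wells per tray, covering both sizes. If all confirm, report the MPN and number tested. Otherwise, test the rest and recalculate from confirmed wells. Label earlier readings presumptive, and judge dosing only on confirmed counts. Finding false positives would not itself show success.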